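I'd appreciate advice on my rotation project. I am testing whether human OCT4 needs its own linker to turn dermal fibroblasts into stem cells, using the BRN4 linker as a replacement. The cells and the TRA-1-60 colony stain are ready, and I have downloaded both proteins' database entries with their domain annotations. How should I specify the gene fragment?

Work from the basic clusters that open the homeodomains, since annotations can split them. Treat each uninterrupted arginine and lysine stretch as one block. Pin the blocks together at both edges, gapping the interior of whichever is shorter. Order BRN4's linker up to, but excluding, its block, followed by OCT4's intact block. A longer or shorter product is fine. Forcing a residue-for-residue replacement risks enlarging OCT4's cluster with a donor residue, and one stray arginine may separate fewer colonies from none. Your stain could not distinguish that from a true linker requirement.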